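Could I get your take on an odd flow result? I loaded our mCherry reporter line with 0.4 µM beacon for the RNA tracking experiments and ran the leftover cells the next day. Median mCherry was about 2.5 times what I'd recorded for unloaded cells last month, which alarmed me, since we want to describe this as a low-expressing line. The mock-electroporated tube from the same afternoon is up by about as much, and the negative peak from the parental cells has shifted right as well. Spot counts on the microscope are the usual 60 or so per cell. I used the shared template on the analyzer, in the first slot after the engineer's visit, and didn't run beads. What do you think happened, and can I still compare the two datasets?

The analyzer almost certainly changed, probably through realignment or new detector settings during the service. The mock and parental cells shifted too, and your spot counts are normal, so nothing suggests that the beacon raised expression.

Don't compare the raw medians across dates. Loaded versus mock from the same afternoon is valid, and shows essentially no effect. Dividing by each day's parental median offers only a rough check, because autofluorescence may scale differently from mCherry.

Compare the voltages stored in both sets of FCS files, and ask the facility for its bead QC from before and after the visit. Then rerun parental, unloaded, mock and loaded cells together with calibration beads, and use those beads each session. For the low-expressing description, RNA counts per cell, ideally confirmed by smFISH, are your better evidence.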